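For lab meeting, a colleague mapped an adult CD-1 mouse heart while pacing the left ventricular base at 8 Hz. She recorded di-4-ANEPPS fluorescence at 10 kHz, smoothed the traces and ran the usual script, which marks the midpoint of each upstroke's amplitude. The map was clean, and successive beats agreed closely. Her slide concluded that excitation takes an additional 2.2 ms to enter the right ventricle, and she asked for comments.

The conclusion is premature because she never examined the upstroke shapes. Over the thin right ventricle, a steep rise often gives way to a slow shoulder, probably from the septum beneath. Counting that shoulder in the amplitude delays the midpoint by about 2 ms, nearly her entire effect. Agreement between beats is no protection, since the distortion repeats too.

She should return to the unsmoothed traces, classify their shapes and see whether shoulders line up with the late region. She should then assign all activation times from the peak Savitzky–Golay derivative, keeping the window as short as stability allows and checking that the peak belongs to the steep first phase. A map of midpoint minus derivative times will show where the criterion matters.

Even a surviving 1 ms could be spurious, because the derivative leaves around half the bias. These magnitudes are only loosely established, and unipolar electrograms timed at their sharpest descent would settle the question in her preparation. For now, the slide should show both timings and drop the entry delay claim.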